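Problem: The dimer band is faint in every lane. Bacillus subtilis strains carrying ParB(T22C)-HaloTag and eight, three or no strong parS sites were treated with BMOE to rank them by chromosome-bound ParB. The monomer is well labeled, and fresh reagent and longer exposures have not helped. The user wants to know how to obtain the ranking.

Expect this even when the chemistry works, which the C-terminal reporter E279C can confirm. T22C detects closed gates, and much of the hydrolysis-proficient ParB at parS is apparently open. Faint dimer therefore does not imply little binding. Do not switch to E78Q, whose strong dimer forms largely without parS.

Rank the strains by ChIP-qPCR with anti-ParB serum and normal ParB. Measure recovery relative to input at each site, its flanks and a distant locus, using the siteless strain as baseline. For totals, integrate background-subtracted ChIP-seq signal over entire enriched regions.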